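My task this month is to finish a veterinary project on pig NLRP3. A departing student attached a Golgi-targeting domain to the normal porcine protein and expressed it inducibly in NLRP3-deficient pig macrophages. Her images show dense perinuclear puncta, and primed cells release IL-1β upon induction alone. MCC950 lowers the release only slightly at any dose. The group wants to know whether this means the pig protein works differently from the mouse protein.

Before blaming the species, I have to consider the construct. It is clustered and active without a stimulus, and mouse fusions with those properties can also escape MCC950. The likely reason is that crowding relaxes the closed NACHT state that the drug holds in place. Repeating her experiment with earlier dosing is unlikely to help.

The comparison I need most is unfused pig NLRP3, primed and stimulated with nigericin, across 0.1–10 µM MCC950. If that is inhibited, the resistance belongs to the fusion. Mouse R258W will show whether our stock works on a trigger-free schedule.

Next I must ask whether the fusion still uses NACHT. I will titrate oridonin and CY-09, starting half an hour before priming and induction, and divide IL-1β at roughly 11 hours by the matching vehicle value. A pyrin domain trimer will expose doses that act elsewhere. Selective suppression, together with loss of activity in a Walker A mutant, would mean that NACHT remains essential.

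This reasoning comes from a few mouse fusions, without direct structural evidence, so it stays a hypothesis for pig cells until these controls are done.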